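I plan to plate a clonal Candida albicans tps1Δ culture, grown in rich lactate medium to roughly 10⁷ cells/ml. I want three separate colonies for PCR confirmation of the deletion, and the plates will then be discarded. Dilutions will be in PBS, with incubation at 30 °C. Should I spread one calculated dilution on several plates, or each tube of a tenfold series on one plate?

You are moving living cells into a new liquid and then asking them to grow, and such handling can injure cells enough to change a result. Indeed, this mutant loses viability in PBS within 20 minutes, apparently through hypoosmotic shock. In survival assays, that lowers counts and can distort even normalised values.

To mislead you, however, the missing colonies would have to enter into your answer. You want only three colonies and their genotype. Some cells may well die, but the survivors carry the same deletion.

Keep the PBS and spread the series, since your starting density is only approximate. Make four transfers of 100 µl into 900 µl, plate 100 µl from each tube, and pick three colonies from whichever plate has them well separated.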